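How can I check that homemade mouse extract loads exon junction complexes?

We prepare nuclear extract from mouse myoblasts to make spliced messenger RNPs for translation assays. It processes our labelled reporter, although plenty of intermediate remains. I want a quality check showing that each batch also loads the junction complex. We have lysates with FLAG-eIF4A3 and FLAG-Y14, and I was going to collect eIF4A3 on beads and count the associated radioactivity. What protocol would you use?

Use both baits, put 1% Empigen BB in the pulldown, and look at the RNA on a gel. With gentle washes, your total counts would include unfinished splicing complexes that have recruited eIF4A3 without loading it, so a poor batch could pass.

Empigen strips away that association. A loaded complex stays put because MAGOH–Y14 holds eIF4A3 shut around the RNA. You might expect to need crosslinking for Y14, which is attached indirectly, but it recovers spliced mRNA in this detergent without any.

1. Alongside your reporter, prepare a 3′ splice-site mutant that stops before ligation. Make a version of each whose first exon is about 15 nucleotides, too short to load a complex 20–24 nucleotides upstream of the junction. Include intronless RNA too.
2. Run splicing for roughly two hours with bait lysate or tag-only lysate included at the outset. Very little tagged protein swaps in later.
3. Keep some input and split the remainder in two. Bind and wash one aliquot in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For its partner, supplement the binding buffer and every wash with 1% Empigen.
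4. Release the RNA with proteinase K, extract it and load it beside 12% of an aliquot's input.
5. Work out each band's recovery as 0.12 × (P − B)/I, where P is pulldown, B is tag-only background and I is input signal.

Pass a batch when both baits retain normal spliced mRNA in Empigen while the short-exon product and intronless RNA stay near background. The stalled reporter with a full first exon should survive too. The stalled short version checks your washes, since eIF4A3 should catch it only when Empigen is absent.

The evidence is qualitative and limited to one substrate family in human extract. Compare your two aliquots to establish how much mouse complex survives before setting a numerical cutoff.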